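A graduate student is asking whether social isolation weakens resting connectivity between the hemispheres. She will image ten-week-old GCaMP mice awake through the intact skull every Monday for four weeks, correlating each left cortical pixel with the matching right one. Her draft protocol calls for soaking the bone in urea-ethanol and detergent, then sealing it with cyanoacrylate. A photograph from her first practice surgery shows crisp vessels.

**1. Her analysis pairs every pixel with its mirror image. Why does that make the sealant critical?**

A flaw on one side invalidates both locations, so she can lose up to twice the obscured area. Cyanoacrylate, like methacrylate, cures unprompted and often leaves bubbles or drying defects that cannot be repaired.

**2. How should she revise the surgery?**

She should use NOA61, an optical adhesive that stays workable until UV exposure. After letting the head plate glue dry for ten minutes, she places a central drop, adds a coverslip, and tops up from the sides. Crucially, she eliminates all bubbles under the microscope. She then protects the eyes and cures just until solid, roughly two to five minutes at 310–330 nm.

**3. Does the crisp photograph justify the soak?**

No. That early transparency usually fades within weeks, and substituting EDTA would add no measurable vessel detail. She should omit both. Because experience with NOA61 is limited and inconsistent across groups, she should also record obscured area and vessel visibility at surgery and every Monday.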